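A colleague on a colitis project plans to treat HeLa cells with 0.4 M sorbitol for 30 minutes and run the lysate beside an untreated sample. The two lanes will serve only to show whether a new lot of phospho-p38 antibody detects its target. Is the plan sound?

Yes. The dose would be a concern if these cells stood in for the healing colon in a YAP experiment. The colon-like 0.1 M lowers YAP phosphorylation through OXSR1 in HeLa cells, while 0.4 M raises it in HEK293T cells, and mixed findings across labs would mean checking phosphorylation and target genes locally.

These lanes only test an antibody, so nothing depends on YAP or on resembling the gut. Strong osmotic stress reliably activates p38. Use 0.4 M as planned, and probe for phosphorylated and total p38.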